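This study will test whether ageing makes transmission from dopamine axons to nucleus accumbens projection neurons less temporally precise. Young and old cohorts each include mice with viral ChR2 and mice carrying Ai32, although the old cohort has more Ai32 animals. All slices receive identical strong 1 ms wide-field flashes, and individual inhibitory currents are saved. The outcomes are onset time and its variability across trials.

A hasty analysis would blame ageing for the reporter's longer latency, or dismiss extra jitter in old mice as a reporter effect. We expect Ai32 to delay onset while leaving jitter similarly low, because a constant delay cannot change a standard deviation. We will calculate each cell's mean and standard deviation from single-sweep onsets. Latencies will be compared between ages within each route. Jitter will receive no assumed reporter correction. Because evidence for similar jitter is limited, we will examine the confidence interval for the route difference within each age before pooling.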